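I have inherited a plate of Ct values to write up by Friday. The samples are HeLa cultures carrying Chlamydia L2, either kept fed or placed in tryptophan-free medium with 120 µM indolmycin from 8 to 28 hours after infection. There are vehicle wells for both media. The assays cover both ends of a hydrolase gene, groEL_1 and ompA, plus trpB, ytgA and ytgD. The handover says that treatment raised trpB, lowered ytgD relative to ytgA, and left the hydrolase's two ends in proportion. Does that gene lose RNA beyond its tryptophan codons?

Most people would calculate the end-to-end ratio, compare treated with fed, and report a negative if it has not moved. Is there any reason for me to do more?

That reading goes wrong when starvation comes from the medium alone. Such cultures can induce trpRBA strongly and become persistent without polarizing ytgCR, perhaps because the host still supplies enough tryptophan to charge some tRNA. These cultures, however, received indolmycin, which blocks charging directly, in medium with no added tryptophan to compete with it. The drop in ytgD relative to ytgA shows the expected polarity response. I can analyze the plate as it stands.

First, I will inspect the no-template and no-reverse-transcriptase wells, confirm primer efficiencies of 95–105%, and check that the hydrolase amplicons flank its tryptophan codons.

Second, I will calculate 2^(Ct5′ − Ct3′) for each biological replicate. I will compare treated cultures with both vehicle groups, doing the statistics on the Ct differences and giving a confidence interval so that readers can see how large an effect might have been missed.

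Third, I will treat groEL_1 and ompA the same way, as the routine specificity controls.

Fourth, I will plot ytgD:ytgA beside the target. It belongs on a scale relative to fed cultures, since ytgD is ordinarily at least fivefold lower anyway.

If the arithmetic agrees with the handover, I will write that no polarity was detected within the hydrolase gene under indolmycin treatment that produced polarity across the ytg operon. That is a believable outcome, since even three consecutive tryptophan codons do not always make a gene respond. The claim covers these amplicons and this exposure, and I need no new infections to make it.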